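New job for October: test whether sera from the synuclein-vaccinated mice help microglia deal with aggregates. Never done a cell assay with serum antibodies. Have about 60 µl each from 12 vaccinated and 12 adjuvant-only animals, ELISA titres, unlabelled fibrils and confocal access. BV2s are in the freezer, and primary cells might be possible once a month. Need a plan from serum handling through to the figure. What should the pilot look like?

I'd pilot in BV2s with labelled fibrils, measuring uptake and degradation separately, since a low late signal could mean either poor uptake or fast digestion. Antibodies that engage Fcγ receptors can speed digestion, so your best sera could leave the dimmest cells.

Heat-inactivate the sera (56°C, 30 minutes) and freeze 5 µl aliquots at −80°C. Pool 5 µl per mouse within each group for the pilot. Label fibrils lightly with Alexa Fluor 647 NHS ester, pellet and wash away free dye, then sonicate in closed tubes and freeze aliquots. Check by dot blot that immune serum still binds them.

Seed 10,000 cells per well in a 96-well imaging plate the day before. Preincubate fibrils (1 µg/ml final) with each pool at 1:100, 1:300 and 1:1,000 for 30 minutes at 37°C in serum-free medium. Run 100 µl triplicates, including no fibrils, fibrils alone, cytochalasin D (5 µM) and, ideally, a known anti-synuclein IgG.

Feed for 30 minutes, wash, and fix separate plates immediately and after 4 and 24 hours. Include 100 nM bafilomycin in extra four-hour wells for both pools to test for lysosomal loss. Stain external synuclein with a rabbit antibody before permeabilising, add a cell stain, and measure internal fluorescence in at least 200 cells per well. Dye can outlast protein, so confirm degradation by blotting a chase with unlabelled fibrils. That is also your fallback if labelling causes clumping.

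Next, test all 24 sera blinded on three days, using the dilution that best separated the pools. Save primary microglia for confirmation, adding Fc block or IgG depletion to test the mechanism. Keep the chase there too, since they may behave differently from BV2s, and Fc block may raise the late signal if complexes still enter but are poorly digested. If both pools have large effects, purify the IgG to remove other serum factors.

For the figure, show representative images, uptake, fraction remaining after the chase, and uptake against titre. Plot and analyse one averaged value per mouse, giving 12 per group.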